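**Handout: what a steady ratio can hide**

A hasty reader, seeing no change in the lipid PIP2 after its synthetic enzymes are knocked down, might decide that cells compensate. But PIP2 is usually reported relative to its precursor, PI, which can also fall, for reasons unknown. If each dropped by a fifth, the loss would vanish from the ratio.

Any normalised value reports the behaviour of its divisor as well as its subject.

**Exercise**

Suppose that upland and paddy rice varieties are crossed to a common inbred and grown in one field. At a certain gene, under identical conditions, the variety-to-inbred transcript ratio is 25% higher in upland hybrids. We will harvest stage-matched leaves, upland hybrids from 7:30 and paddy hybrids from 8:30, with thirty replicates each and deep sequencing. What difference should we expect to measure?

**Solution**

The divisor is again something that can change between the groups. The inbred allele stands where PI stood, and the hour's delay replaces the knockdown. If that allele's output alone fell by a fifth during the hour, paddy ratios would rise by 25% and erase the difference. If it rose, the difference would be exaggerated. The measured value therefore cannot be predicted, however many replicates are taken.

A within-plant allelic ratio is no guarantee against sampling effects. In a maize field, genes whose ratios follow collection order over about 90 minutes can outnumber those differing by population, probably because alleles react differently to their surroundings. Suspect this in rice, and treat the proposed comparison as confounded. Plant the two types in neighbouring pairs within randomised blocks, alternate their harvest, and record the order. Fit log ratio to type, block and an order curve, which should reveal whether this gene drifts, and report the adjusted difference.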